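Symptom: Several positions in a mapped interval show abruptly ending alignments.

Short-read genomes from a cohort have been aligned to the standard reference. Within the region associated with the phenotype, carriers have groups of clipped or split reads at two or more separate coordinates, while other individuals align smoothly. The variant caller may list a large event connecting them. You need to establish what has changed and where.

Possible cause: These may be true junctions. However, DNA that is unrepresented in the reference has nowhere correct to align, so its reads may attach to a similar repeat at a normal site. They are clipped where the resemblance stops, always at the same base and only in carriers. Connecting such groups yields a misplaced or oversized variant.

Action: Steps 3 and 5 decide the matter.

1. Record every cluster in the interval as a candidate, with its mate and supplementary alignment positions.

2. Search the aligned and clipped segments against the genome. Be wary of short aligned segments, a repeat common to several sites, or tails with no match.

3. Run long-range PCR across each candidate separately in carriers and noncarriers, and sequence the products with long reads. Prime in cleanly aligned flanks and allow for products far above the predicted length. Use homozygotes where possible, because a short allele can outcompete a long one. A site where carriers match the reference is probably intact.

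4. Make a consensus of the new allele, polish it with short reads, and insert it where its flanks match. Refine the junctions until carrier reads pass through unclipped.

5. Realign the cohort and revisit every candidate. A complete explanation clears even the distant clusters, and noncarriers now show a deletion. Remaining clusters point to faulty assembly or an additional variant.

6. Genotype from depth and junction reads on the edited reference, looking out for intermediate-length alleles. Check whether this genotype, fitted as a covariate, absorbs the association. Causation requires functional work.

7. Examine related species before naming the event, since the apparent insertion may be ancestral.

Limits: This artefact is documented from a single well-resolved locus, and its frequency is unknown. It is of little concern if uniquely anchored long reads already span the variant. Describe unverified sites only as places where trait-associated clipped reads map.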